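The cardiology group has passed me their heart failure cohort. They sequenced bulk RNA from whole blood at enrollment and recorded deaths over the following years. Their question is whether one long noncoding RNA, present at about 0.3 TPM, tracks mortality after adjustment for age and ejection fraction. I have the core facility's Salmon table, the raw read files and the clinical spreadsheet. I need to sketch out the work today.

Modeling the Salmon column alone would be quick, but so few reads support this transcript that the pipeline might partly decide who ranks high. In tumor data, quantifications of a faint gene can correlate around 0.4 and disagree about survival. I have no figure for blood, though the same reasoning applies, so I'll measure it.

With no second table to download, I'll make one from the raw reads using STAR and featureCounts, normalize for library size, and log each table once. Salmon is my primary, decided before I see who died.

After matching libraries and dropping anyone incomplete, I need both correlations, Spearman and Pearson, plus how often the two median splits agree. Then each column becomes (x − mean)/SD, so the effects share a scale. The two Cox fits will use continuous expression and identical participants, covariates and strata.

Cardiology gets both per-SD estimates with intervals, the agreement figures, and software and annotation versions. Conflicting conclusions mean I report the Salmon estimate as processing-sensitive. Matching ones would be reassuring, but replication still takes new patients.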